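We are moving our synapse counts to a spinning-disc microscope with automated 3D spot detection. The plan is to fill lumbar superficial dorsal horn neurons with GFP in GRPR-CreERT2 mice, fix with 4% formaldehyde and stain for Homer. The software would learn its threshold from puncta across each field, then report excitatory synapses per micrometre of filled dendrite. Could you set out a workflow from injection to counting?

Many excitatory synapses on mouse dorsal horn GRPR neurons stain very weakly for Homer, and some are barely detectable. Nearby synapses on other cells are typically brighter, so a threshold learned from the field is likely to discard the ones you want. The weakness is in the stained specimen and will follow it to any microscope. In situ hybridisation would give you no warning either, because these neurons have no less Homer1 mRNA than their excitatory neighbours.

Give the software Cre-dependent PSD95-tagRFP to detect. This postsynaptic label marks most spines, including sites where Homer can hardly be seen.

1. Inject the spinal cord with a mixture of AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and AAV8.flex.GFP (2.58 × 10⁸ gene copies), in 300 nl per site. Prepare control mice with the GFP virus alone.
2. Four to five days later, give one or two intraperitoneal doses of 3 mg tamoxifen.
3. Wait two weeks, fix, and stain sections for glutamatergic boutons.
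4. Image only dendrites carrying both labels. Some express just one, and an automated pipeline would report a GFP-only branch as having no synapses.
5. Build a mask from GFP and detect tagRFP puncta inside it, covering both spines and shafts. Leave the bouton channel out of detection and any manual editing.
6. Restore that channel and confirm that the puncta face glutamatergic boutons. Divide the count by dendritic length.
7. Compare spine density with the GFP-only controls, since extra PSD95 might itself change synapses.

Counts from this label have yet to be set against Homer counts, so there is no conversion factor for older data. Train the detector afresh on tagRFP and report your densities from that channel.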